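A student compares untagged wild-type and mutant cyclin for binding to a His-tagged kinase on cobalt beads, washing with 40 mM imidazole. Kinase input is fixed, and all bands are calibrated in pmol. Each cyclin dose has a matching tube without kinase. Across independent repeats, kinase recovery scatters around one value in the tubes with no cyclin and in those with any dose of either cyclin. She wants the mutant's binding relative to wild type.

**When would dividing by recovered kinase mislead her?**

It would mislead if bound cyclin helped the kinase survive the imidazole washes. Wild type would get a bigger denominator, shrinking the apparent defect.

**Does that apply here?**

It does not. Kinase recovery is the same with and without either cyclin, so the band is a valid loading control.

**What should she calculate?**

She should subtract the no-kinase background from each cyclin amount, divide by that lane's kinase as usual, and take mutant over wild type at matched doses. Normalizing may reduce handling noise.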